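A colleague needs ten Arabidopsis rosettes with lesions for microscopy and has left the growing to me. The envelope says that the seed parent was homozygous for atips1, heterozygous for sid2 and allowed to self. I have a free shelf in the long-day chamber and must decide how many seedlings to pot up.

I should expect lesions on only a quarter. Although sid2 is normally recessive, one copy suppresses atips1 lesions, so assuming three quarters would overstate my yield threefold. With p = 0.25, 72 seedlings puts Np − 2√(Np(1−p)) just above ten, giving about 97.5% confidence. I will pot up that many. Because the evidence covers only one allele combination, I will check genotyped heterozygotes beside atips1 controls induced at the same age. Any clean plant will need PCR before I call it a double mutant.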